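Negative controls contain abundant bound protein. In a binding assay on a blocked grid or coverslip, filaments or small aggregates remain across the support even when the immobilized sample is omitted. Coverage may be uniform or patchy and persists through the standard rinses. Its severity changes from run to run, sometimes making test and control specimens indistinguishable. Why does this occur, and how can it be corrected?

The protein is most likely adsorbing to support that the block has left exposed. Filaments make many contacts, so even small gaps can hold them through rinsing, and differences in surface preparation make the severity vary.

Standardize cleaning or glow discharge, then block for 15 to 30 minutes with about 1 mg/mL casein or 5 to 10 mg/mL BSA. Do this at the assay temperature, since a layer formed cold may protect less well when warmed. Keep blocker in the binding buffer and never let the surface dry. For negative stain, omit it from the final rinses.

Alternatively, the protein may be aggregated or too concentrated. Clarify it before use (before polymerization for filaments) and try three to ten times less. Less often, the blocker itself binds protein, particularly serum, and switching to a purified one solves it.

To distinguish these, run sample-free supports with your usual conditions, a block at assay temperature, a different blocker, and clarified, diluted protein. Include one with blocker alone, which can contribute its own aggregates. Confirm that the cleanest condition still gives binding in a positive control.

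If background persists, use PEG-passivated coverslips, or bind in solution and separate the complexes from free protein on a density step before applying them to grids.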